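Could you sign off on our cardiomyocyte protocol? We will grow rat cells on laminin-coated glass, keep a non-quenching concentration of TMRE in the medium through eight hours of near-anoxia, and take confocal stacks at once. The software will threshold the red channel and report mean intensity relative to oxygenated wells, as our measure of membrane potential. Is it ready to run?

I would add a pilot, because you are letting the stain choose which pixels get measured. Should stress produce a second kind of bright object, a threshold will admit it while discarding the fading structures you care about.

In worm muscle, severe hypoxia produces mitochondrial protein aggregates that TMRE stains as puncta, even in wild-type animals. The basis of that staining is unknown, and for rat cells it is only a suspicion. If it occurs, though, your hypoxic wells should read too high, and depolarized cells could pass as healthy.

Look through unsaturated slices from both conditions for compact spots brighter than the adjoining mitochondrion. If there are none, skip spot exclusion. If they appear, check them against an aggregate reporter, since polarized mitochondrial fragments can look similar. Aggregate puncta should be left out of the potential estimate and counted separately. Define mitochondria with a potential-independent marker, remove the spots plus a border of about one optical resolution width, and report the median of what remains. Use the same detection settings in every well, and confirm that FCCP collapses the retained signal.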